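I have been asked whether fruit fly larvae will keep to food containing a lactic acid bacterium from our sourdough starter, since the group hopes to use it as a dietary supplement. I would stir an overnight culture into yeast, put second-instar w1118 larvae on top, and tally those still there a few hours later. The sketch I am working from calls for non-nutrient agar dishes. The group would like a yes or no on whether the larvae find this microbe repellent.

I couldn't defend a "no" from non-nutrient agar alone. Even live, stationary-phase Ecc15, which sends these larvae off their food within minutes on LB or apple agar, leaves them sitting in place on plain plates. Our strain may have no such dependence. Larvae do stay on Levilactobacillus brevis for a few hours on LB, so real indifference is plausible, but I have to give a response the chance to show.

I'll suspend the pellet in PBS at OD600 200, fold 100 µL into 0.5 g of yeast, and set out 100 µL portions on LB and plain agar, with clean yeast on both as well. Ecc15 yeast on LB will show whether the assay works. Everything will stand for 30 minutes at room temperature before I add larvae and score for 2.5 hours.

If clean yeast holds the larvae and our strain drives them off only on LB, I'll move to nutrient plates. If it drives them off both, plain agar will serve. If they stay on both at a verified dose while fleeing Ecc15, I'll tell the group that it causes no rapid escape.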